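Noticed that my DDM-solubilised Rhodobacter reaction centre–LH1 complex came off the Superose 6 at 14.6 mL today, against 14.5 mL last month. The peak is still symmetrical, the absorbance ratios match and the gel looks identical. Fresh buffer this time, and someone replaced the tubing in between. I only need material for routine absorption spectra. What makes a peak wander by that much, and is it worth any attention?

A shift of 0.1 mL is normal variation and needs no attention. On a standard 24 mL Superose 6 column it is less than half a percent of the bed volume, and the symmetrical peak, matching absorbance ratios and identical gel all say that your complex is unchanged.

The new tubing is the likeliest explanation, since a different length or bore changes the volume between the injector and detector. For scale, an extra 23 cm of 0.75 mm bore tubing holds about 0.1 mL. Small differences in injection volume or in the fresh buffer can also move a peak that far.

Pool the peak as usual and take your spectra. Note the tubing change in the log and treat 14.6 mL as your new reference. If the tubing between the detector and fraction collector was replaced, check the delay volume setting when convenient so that your fractions still line up with the trace.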